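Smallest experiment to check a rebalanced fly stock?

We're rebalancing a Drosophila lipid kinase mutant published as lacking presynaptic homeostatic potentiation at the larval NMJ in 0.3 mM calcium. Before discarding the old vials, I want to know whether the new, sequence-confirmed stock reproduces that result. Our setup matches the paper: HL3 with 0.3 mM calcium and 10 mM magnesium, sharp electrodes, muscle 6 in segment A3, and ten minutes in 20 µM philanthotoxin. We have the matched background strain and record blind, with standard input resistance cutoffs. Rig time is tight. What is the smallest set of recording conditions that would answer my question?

The tempting minimum is the new mutant stock with and without philanthotoxin, so consider what that pair would tell you. Smaller miniature EPSPs would show that the toxin worked, and a proportionate fall in evoked amplitude would show that quantal content had not risen. You therefore need no separate test of toxin activity.

However, you are trying to reproduce an absence, and a preparation can fail to compensate for reasons unrelated to genotype. Rapid potentiation is sensitive to handling, including overstretching the body wall during incubation, while receptor block can proceed regardless. That would look just like your mutant phenotype. You need to see the background strain compensate on your rig, and it needs its own untreated baseline, because a lipid kinase mutation could alter basal release.

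Would a second calcium concentration help? Some homeostatic defects disappear when calcium is raised, so it would matter if you were claiming that the gene is required under all conditions. You are only asking whether a result at 0.3 mM reproduces, and your saline, muscle and treatment match the original, so you can skip it. The old stock is similarly dispensable for now. Rebalancing might have exchanged a modifier, but you have confirmed the allele, and a change that restored compensation would show up in the new stock's recordings. The old flies only become informative if that happens.

Record four conditions, then: the new mutant stock and the matched background, each with vehicle or philanthotoxin, interleaved under your existing protocol. Collect miniature and evoked responses from every cell, aiming for roughly eight to ten muscles from at least four larvae per group, and compare the change in quantal content directly between genotypes. If miniatures shrink in both but only the background increases release, you have reproduced the result and can discard the old vials. For a complete loss of potentiation, I would be surprised if this design left you in doubt, and I would add nothing to it.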